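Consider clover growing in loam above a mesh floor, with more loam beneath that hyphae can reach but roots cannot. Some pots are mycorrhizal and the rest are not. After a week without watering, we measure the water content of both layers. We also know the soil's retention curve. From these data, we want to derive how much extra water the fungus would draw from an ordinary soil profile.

Upward flux q through soil of conductivity K over distance Δz requires a matric head difference Δh = Δz(1 + q/K). Poor mesh contact adds resistance R, giving Δh = Δz(1 + q/K) + qR. Hyphae that merely bypass R therefore dry the lower layer, although ordinary profiles have no R.

Because R is poorly documented, measure Δh across evaporating fungus-free cores with and without mesh, at comparable flux and moisture. Add each Δh to the pots' upper head and convert to water content. Controls should match the mesh baseline. Only drying past the mesh-free baseline suggests extra water.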